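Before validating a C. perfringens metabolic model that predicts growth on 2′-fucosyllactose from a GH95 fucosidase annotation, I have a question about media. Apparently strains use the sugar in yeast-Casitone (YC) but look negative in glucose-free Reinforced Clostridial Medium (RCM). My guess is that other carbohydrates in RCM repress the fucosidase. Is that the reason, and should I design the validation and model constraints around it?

Repression is possible, but it remains a guess, so don't encode it. The effect itself is established: strains that seem negative in RCM consume the sugar in YC.

Also check your annotation for both enzyme secretion and a fucosyllactose transporter. If YC gives a negative, further media make sense chiefly with an intact GH95 and one of those routes. Without either, question the model's prediction.

Validate against 48 h YC cultures with and without 1% 2′-fucosyllactose, measuring substrate disappearance as well as growth, beside sterile medium and a known consumer.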